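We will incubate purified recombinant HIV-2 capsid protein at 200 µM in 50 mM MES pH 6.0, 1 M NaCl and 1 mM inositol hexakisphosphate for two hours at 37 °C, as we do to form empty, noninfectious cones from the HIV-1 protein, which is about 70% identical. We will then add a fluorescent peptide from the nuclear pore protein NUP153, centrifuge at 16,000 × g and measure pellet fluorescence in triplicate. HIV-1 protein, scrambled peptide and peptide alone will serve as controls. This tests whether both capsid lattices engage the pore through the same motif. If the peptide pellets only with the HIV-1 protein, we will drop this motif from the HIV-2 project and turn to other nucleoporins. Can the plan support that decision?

Dropping the motif requires that a dark HIV-2 pellet mean the peptide met a suitable lattice and failed to bind it. Several alternatives are already covered. The HIV-1 control shows that the labelled peptide can bind in this buffer, the scrambled peptide tests nonspecific sticking, and peptide alone tests precipitation. Triplicates should distinguish a large difference from handling noise.

All of those controls could behave perfectly, however, with no HIV-2 lattice in the tube. The assembly conditions were established for HIV-1, and their transfer rests on 70% identity. That leaves roughly seventy differing residues, while a single substitution can alter capsid assembly. High protein concentration, salt and inositol hexakisphosphate favour assembly, but do not establish its yield or product for this protein. Soluble subunits, free hexamers and small particles would largely stay in the supernatant at 16,000 × g, along with any peptide bound to them. Since only fluorescence is measured, poor assembly would give exactly the result that triggers abandonment.

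Finding protein in the pellet would remove part of this doubt, but amorphous aggregate also sediments. The NUP153 motif binds HIV-1 capsid at a pocket formed between neighbouring subunits, so an aggregate could fail to bind even if the authentic lattice binds well. Both the amount and the form of the pelleted material therefore matter, and an error here would redirect the whole project.

As written, the plan cannot support the decision. I would run it with two additions: quantify capsid protein in pellet and supernatant on a stained gel, expressing fluorescence per amount pelleted, and examine the HIV-2 material by negative-stain electron microscopy for cones or ordered tubes. If lattice is scarce, the binding question remains open until assembly works. Turning to other nucleoporins becomes reasonable once ample HIV-2 lattice pellets and still carries no more peptide than the scrambled control.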